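Anything attached near a molecule's working surface can change what that molecule does. In live RNA imaging, a guide RNA directs a fluorescent protein to its target. A dye on the guide's protein-binding end can abolish labelling, probably by upsetting folding or recognition, although it helps at the other end.

Similarly, a light-driven ion pump tested in frog eggs can lose its current when even a small tag is joined directly to its tail. The tag may obstruct pumping or surface delivery. Either way, a capable system looks inactive.

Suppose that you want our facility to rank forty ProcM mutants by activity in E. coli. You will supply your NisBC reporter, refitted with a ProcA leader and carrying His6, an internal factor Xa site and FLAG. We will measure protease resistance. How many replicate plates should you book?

Your FLAG sits beside the reacting residues, much as the dye sits where the protein must bind. It could leave even wild-type ProcM at background, and no number of plates would then give you the intended ranking.

The enzyme treats tags as substrate, so review them whenever you switch synthetase. A FLAG reporter cyclized well by NisBC can go uncyclized by ProcM, despite its leader and broad tolerance. The more neutral HA can restore cyclization, though charge is only the probable explanation. Book one pilot plate comparing FLAG and HA, with wild-type ProcM and without enzyme. Choose replicate numbers from the scatter of a version that clearly exceeds background.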